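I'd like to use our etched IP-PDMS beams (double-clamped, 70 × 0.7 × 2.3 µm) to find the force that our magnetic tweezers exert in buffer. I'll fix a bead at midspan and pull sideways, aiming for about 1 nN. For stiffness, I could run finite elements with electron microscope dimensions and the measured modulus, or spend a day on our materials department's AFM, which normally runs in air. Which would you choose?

Each option describes the spring in a state other than the one you'll use: the first has no built-in stress, and the second has no liquid. For a long, thin object secured at both ends, stress from manufacture can dominate stiffness, and can vary with the surroundings. Accurate dimensions won't reveal it.

With these beams the two errors run in opposite directions. Buffer alone lowers stiffness about sixfold, so an air value would flatter your tweezers by that much. Yet the wet beam is still about three times stiffer than finite elements without prestress predict, and eight times stiffer than the bending formula, so those would understate the force. Partly relaxed shrinkage tension probably explains both.

Choose the AFM, but take a liquid holder and your buffer. Mount the substrate at 90° and use a calibrated tipless cantilever, of stiffness k_c, within threefold of 0.002 N/m. Divide the slope on rigid substrate by the slope at midspan to obtain S, then use k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt. Warming or a two-day soak should change little. Multiply bead displacement by that k, with no correction from the simulation.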